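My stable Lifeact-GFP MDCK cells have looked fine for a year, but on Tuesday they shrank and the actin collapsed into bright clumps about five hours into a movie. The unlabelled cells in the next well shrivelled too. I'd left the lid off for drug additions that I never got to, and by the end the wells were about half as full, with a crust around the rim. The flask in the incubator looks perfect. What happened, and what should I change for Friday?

Your medium evaporated, and the cells almost certainly suffered hyperosmotic stress. Losing half the volume takes it from roughly 300 to 600 mOsm/kg, enough to shrink cells and collapse their actin. The crust was dried salts, and the shrivelled unlabelled cells and healthy flask clear both Lifeact and your stock.

For Friday, plate fresh cells from the flask and keep the lid on, lifting it only to add drug. Fill spare wells and the spaces between them with sterile water, top up the chamber humidifier, and let everything equilibrate for 30 to 60 minutes. Use inner wells and a generous volume of medium. Check that 5% CO2 reaches the plate, or use a medium buffered for air with about 20 mM HEPES.

If you need open access, cover the medium with embryo-grade mineral oil and pipette through it. Oil absorbs hydrophobic drugs, so for those, run tubing through a hole in the lid instead.

Before then, put a plate containing only medium on the warm stage for the length of a movie, weighing it before and after. Each milligram lost is about a microlitre, and you want to lose less than about 5%. If it loses more, look for a chamber leak or dry gas flowing too fast.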